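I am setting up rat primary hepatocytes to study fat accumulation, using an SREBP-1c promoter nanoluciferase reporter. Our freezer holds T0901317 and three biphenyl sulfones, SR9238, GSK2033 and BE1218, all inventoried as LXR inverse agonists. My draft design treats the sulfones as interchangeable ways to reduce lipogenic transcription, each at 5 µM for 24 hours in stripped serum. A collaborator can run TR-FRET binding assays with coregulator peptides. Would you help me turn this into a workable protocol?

Hold off on treating the sulfones as one group. Their scaffold and inventory label do not tell you how they move your promoter. In astrocytoma cells, BE1218 is a partial ABCA1 reporter activator while SR9238 and GSK2033 are suppressors, and BE1218 can also substantially activate a hepatic lipogenic reporter. These assignments come from limited work in tumour lines, and earlier BE1218 reports differ. Your hepatocytes must settle the matter.

First, run a dilution series of every compound with vehicle and a full T0901317 curve, keeping your medium and exposure time. Begin at or below 1 µM. At 5 µM, SR9238 can give spurious nanoluciferase activation.

Second, convert readings to 100 × (compound − vehicle)/(T0901317 maximum − vehicle), retaining negative values. A curve levelling near 100 denotes a full agonist, one levelling at a lower positive value denotes a partial agonist, and one falling below zero denotes a suppressor.

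Third, build the treatment groups from those scores at your chosen dose. This is the decisive step, because an activator in the suppression group could hide a real reduction. Do not rank compounds separated only by replicate error.

Fourth, ask your collaborator for SRC1 coactivator recruitment to LXRα and LXRβ. LXRβ recruitment supports agonist activity, but its potency relationship with ABCA1 does not reliably predict hepatic lipogenesis. Have non-recruiters retested against 3 µM 24-hydroxycholesterol to reveal antagonism. Corepressor assays alone would mislead you, since SR9238 displaces corepressors as agonists do, yet suppresses transcription.

Finally, check endogenous Srebp-1c transcripts and viability. Describe compounds that lower the signal as suppressors, because they may be blocking endogenous sterols even in stripped serum. Before crediting LXR, allow for PXR activation by T0901317 and the reported activation of PXR, FXR and RXR by GSK2033.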